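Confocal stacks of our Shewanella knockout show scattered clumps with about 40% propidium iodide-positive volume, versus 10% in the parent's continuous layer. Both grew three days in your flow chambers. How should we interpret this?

The knockout most likely has a defect in attachment or surface spreading, possibly worse than it looks, because gentle flow can leave loose, damaged clumps that get counted as biofilm. Before staining, flush both strains identically with medium at a faster flow that leaves the parent intact, viewing the same fields before and after in transmitted light. Clumps that wash away were at most loosely attached, while viable ones that stay support reduced biofilm formation.

I wouldn't call it 40% dead yet, because propidium iodide also stains extracellular DNA, a normal part of Shewanella biofilm matrix. Look at high magnification. Red cell-shaped objects suggest damaged membranes, while haze or strands suggest extracellular DNA. Treating a parallel channel with DNase I before staining helps confirm this, although it may loosen the clumps. Red confined to the cores of large clumps suggests oxygen or nutrient limitation, whereas red throughout even small attached clusters favours a direct effect of the deletion.

Compare absolute red and total biovolumes too, using identical settings. If the knockout sheds healthy cells and leaves damaged ones behind, the percentage rises without any extra death.

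For the next run, image after attachment and at 24, 48 and 72 hours to see whether the clumps arrive with the inoculum, grow in place or remain after a layer detaches. Include a complemented strain and an isopropanol-killed staining control, and compare planktonic growth in the same medium. If staining stays ambiguous, compare colony counts with total cell counts from thoroughly dispersed biofilm. If the clumps withstand flushing over three independent runs, you can report altered architecture with their propidium iodide-positive fraction. Until then, call them residual aggregates whose attachment is untested.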